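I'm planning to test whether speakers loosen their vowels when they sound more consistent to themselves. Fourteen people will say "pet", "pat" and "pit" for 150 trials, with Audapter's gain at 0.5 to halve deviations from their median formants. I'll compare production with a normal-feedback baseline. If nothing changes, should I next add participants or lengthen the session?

Both options assume that the thing you turned down really fell as far as you asked. Blocks are often incomplete, and what gets past can shrink the contrast between groups. In mice, a genetic stop signal meant to protect bystander liver cells from a toxin may leak, and the resulting damage makes a beneficial cell removal look weaker than it is.

In your case, errors in estimating and filtering formants probably put back some of the variation that the formula takes out. A weak manipulation would then pass for unresponsive speakers, and more sessions would repeat it.

So measure delivery first. In one Audapter implementation, it takes gain 0 to roughly halve the measured deviation. Your 0.5 will probably do too little, although intermediate gains are untested.

Pilot gain 0, recording microphone and headphones. Track both independently offline, average over 40–60% of each vowel, and convert to cents from the baseline median. Calculate R, mean heard distance divided by mean produced distance, per speaker. Include gain 1, which should give R near 1. Raise the gain from 0 only if R falls clearly below 0.5.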